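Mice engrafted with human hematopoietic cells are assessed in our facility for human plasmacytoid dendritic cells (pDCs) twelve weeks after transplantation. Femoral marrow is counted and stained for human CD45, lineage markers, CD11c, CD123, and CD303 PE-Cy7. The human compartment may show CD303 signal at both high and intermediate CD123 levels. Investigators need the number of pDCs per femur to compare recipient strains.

1. Pretreat the marrow with purified human IgG together with Human TruStain FcX. Begin with 2.5 µL apiece in a 50 µL total volume, leave for 15 minutes at room temperature, and do not wash before staining. Human myeloid cells can retain CD303 antibody nonspecifically, probably via CD64, even after a conventional block. Keep the mouse Fc block in every tube, since it serves the mouse cells.

2. Validate the pairing on a divided sample. Include no human block, the customary block, and each reagent singly, and titrate the IgG because preparations vary. The supporting evidence is slim and comes from cultured cord blood cells, so performance in mice must be checked locally.

3. Include a tube with IgG plus monocyte blocker, because cyanine tandems such as PE-Cy7 can attach through the dye. Changing fluorochrome alone is not a dependable cure.

4. Gate live, human CD45-positive, lineage-negative, CD11c-negative cells, and tabulate CD303 intensity and percent positive for each CD123 population. Select the treatment giving the weakest intermediate signal with CD123-high staining intact. A fluorescence-minus-one tube cannot guide this choice, as it lacks the antibody under suspicion.

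5. Classify the intermediate cells by the outcome. Loss of signal makes them CD123-intermediate CD303-negative. Retained signal requires a CLEC4C mRNA check on sorted subsets, because resistance to blocking does not establish specificity. Where no marrow remains, annotate the staining as unverified and possibly nonspecific.

6. Multiply live cells per femur by the fraction of live events that are gated CD123-high cells retaining CD303. Adding falsely stained cells overstates the result by approximately (high + intermediate)/high, which could favor strains that simply support more human myeloid cells.

7. Reassess the gates after any inflammatory treatment. Activation can reduce CD123 on true pDCs, so boundaries drawn in resting animals may exclude them.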